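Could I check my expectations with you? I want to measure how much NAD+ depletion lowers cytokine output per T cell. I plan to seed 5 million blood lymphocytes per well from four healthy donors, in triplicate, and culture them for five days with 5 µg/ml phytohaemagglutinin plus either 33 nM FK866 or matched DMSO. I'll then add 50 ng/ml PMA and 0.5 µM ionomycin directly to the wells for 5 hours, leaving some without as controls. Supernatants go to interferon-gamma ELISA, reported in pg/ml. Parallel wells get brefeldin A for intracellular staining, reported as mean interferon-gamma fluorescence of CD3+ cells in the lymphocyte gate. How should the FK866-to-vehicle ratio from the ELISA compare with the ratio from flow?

A T cell in these wells meets phytohaemagglutinin and begins growing, secreting interferon-gamma and consuming more NAD+. In vehicle, it replenishes that NAD+ and divides, as far as the crowded medium allows. In FK866, salvage is blocked, so NAD+ falls over the first day or two, ATP follows, and the cell stops dividing and often dies by day five. A neighbour that barely activated spends NAD+ more slowly and is likelier to survive. PMA and ionomycin therefore reach two populations differing in both size and history.

The ELISA adds up output from however many cells remain. If FK866 leaves a fifth as many living cells, a rough but plausible figure, unchanged secretion per cell would still give a ratio of 0.2. The medium also holds five days of earlier cytokine, which could swamp five hours of new secretion. Subtracting the wells without PMA and ionomycin estimates the new contribution, but leaves the cell number difference intact.

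Flow largely removes that difference, but selects its own population. Dying cells shrink out of the lymphocyte gate, and a tight gate also excludes large vehicle-treated blasts. The FK866 signal therefore comes disproportionately from the least affected cells, although dead cells remaining in the gate could pull it down.

The ELISA ratio will most likely be considerably lower than the flow ratio, exaggerating the suppression per cell, while flow may show a smaller reduction among survivors. Cytokine released before depletion could narrow the gap. To measure output per T cell, wash and count the cells, then restimulate equal numbers of viable T cells in fresh medium with FK866 or DMSO maintained. Include a fixable viability dye and a gate covering blasts, and add a time point around 48 hours, confirming that NAD+ is low while viability remains high.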